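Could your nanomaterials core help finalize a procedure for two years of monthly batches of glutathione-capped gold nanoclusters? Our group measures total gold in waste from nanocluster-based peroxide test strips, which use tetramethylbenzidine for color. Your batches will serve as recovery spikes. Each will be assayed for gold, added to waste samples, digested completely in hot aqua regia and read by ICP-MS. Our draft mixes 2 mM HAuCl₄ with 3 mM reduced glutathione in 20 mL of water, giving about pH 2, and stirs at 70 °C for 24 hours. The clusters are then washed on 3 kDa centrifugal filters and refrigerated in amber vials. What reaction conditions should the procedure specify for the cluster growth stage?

With 1.5 glutathione molecules per gold atom, we are using the thiol as both reductant and ligand. Gold(III) first becomes gold(I) thiolate, and a day at 70 °C lets small, thiolate-rich clusters develop. The acidity might give us pause, because these intermediates can aggregate at low pH, but it is the natural pH of this mixture, and heating under these conditions normally gives dispersed clusters. Adding base would change the product without an evident benefit.

If we compare the first batch with the twenty-fourth, reagent lots, glutathione oxidation and heating history could all differ, shifting size, luminescence or catalytic activity. That would matter if we were making the strips and relying on tetramethylbenzidine color. Our clusters, however, end up in hot aqua regia, where complete digestion turns them all into the same dissolved gold chloride species. Those differences disappear before the ICP-MS sees anything.

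Yield and filter losses will vary too, but each batch is assayed, so we never rely on nominal gold content. Washing removes small unreacted species, and any retained gold thiolate counts in both the assay and the spike. We start with 40 micromoles, nearly 8 mg of gold, so even a modest yield is plentiful. Refrigerated amber vials are suitable for monthly turnover.

Could the batch assay and the spiked sample share an error that cancels? A common calibration bias could, but that belongs to the instrument's usual standardization, and no growth condition would alter it. Similarly, fresh spikes can flatter recovery when the native analyte resists extraction, but complete digestion removes that distinction here.

We should specify the growth stage as drafted: 2 mM HAuCl₄ and 3 mM reduced glutathione in 20 mL of water, at the unadjusted pH of about 2, stirred at 70 °C for 24 hours. There is very little doubt that this will serve for individually assayed total-gold spikes.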